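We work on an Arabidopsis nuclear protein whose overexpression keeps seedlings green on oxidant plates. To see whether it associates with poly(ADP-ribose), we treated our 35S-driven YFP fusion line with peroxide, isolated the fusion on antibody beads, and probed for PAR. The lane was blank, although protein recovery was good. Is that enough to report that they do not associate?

No, because your protected seedlings may have made hardly any PAR. Extra CHD6 has that effect in human cells, even with PAR breakdown by PARG blocked. Your plant protein needs its own check, so measure total PAR before and after peroxide in fusion and YFP-only seedlings.

If the fusion flattens the response, offer extracts ready-made biotin-PAR on streptavidin beads, with PARP and PARG inhibited, and detect captured YFP by blotting. Use biotin beads and YFP alone as negatives, and trust a blank only if a known binder works. Binding could involve a partner protein.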